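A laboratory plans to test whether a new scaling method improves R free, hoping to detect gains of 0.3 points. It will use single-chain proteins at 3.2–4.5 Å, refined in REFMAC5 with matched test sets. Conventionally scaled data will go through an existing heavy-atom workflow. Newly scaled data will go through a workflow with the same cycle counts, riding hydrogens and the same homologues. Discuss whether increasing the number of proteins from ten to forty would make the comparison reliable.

The two arms differ in something besides the treatment, and that difference is easily overlooked because it leaves the parameter count unchanged. Any change to the calculation can bias its output. Replication reduces random scatter, but a bias confined to one arm survives averaging and merely looks more convincing.

Here the treatment is scaling, and the accompanying difference is the hydrogens. In REFMAC5 at worse than 3 Å, they usually increase R free by about half a point. This is an empirical finding with no established cause. A true gain of 0.3 points would thus tend to appear as a loss of about 0.2, and forty proteins could lend confidence to rejecting a useful method. Subtracting a fixed correction would be unsafe, as the penalty varies among structures.

The workflows must be matched before the sample size is chosen. Both should use MAKE HYDROGEN NO and automatic X-ray weighting. Every dataset should receive 40 cycles with homologue restraints, followed by a separate 20 cycles in which jelly-body restraints at sigma 0.01 replace them. The laboratory should process the first ten proteins this way, and use the scatter of their paired differences to decide how many more it needs.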